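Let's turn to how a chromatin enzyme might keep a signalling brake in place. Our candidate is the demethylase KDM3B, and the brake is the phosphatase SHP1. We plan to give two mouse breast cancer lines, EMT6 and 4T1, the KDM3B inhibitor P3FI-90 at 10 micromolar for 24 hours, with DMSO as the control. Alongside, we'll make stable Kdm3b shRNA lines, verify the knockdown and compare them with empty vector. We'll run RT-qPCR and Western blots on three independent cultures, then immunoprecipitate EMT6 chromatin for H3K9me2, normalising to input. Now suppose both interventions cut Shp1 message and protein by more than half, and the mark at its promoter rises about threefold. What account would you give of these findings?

We have less Shp1 message, less protein and more promoter DNA recovered with an H3K9me2 antibody. KDM3B removes that repressive mark, so the directions fit.

Could the drug be acting through KDM3A or a KDM4 enzyme? At 10 micromolar, some cross-inhibition is plausible. But if KDM3B were irrelevant, we would expect its verified knockdown to leave SHP1 unchanged. We would need an unrelated hairpin artefact to mimic the drug in both lines, which is unlikely.

Next, our ChIP signal responds to nucleosome abundance as well as methylation, and input normalisation doesn't separate them. Could tighter packing explain it? Occupancy would have to triple, which is a lot to ask when we have just disabled an enzyme that removes this very mark. Total H3 ChIP would refine the figure, but increased methylation is the likelier reading.

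We would conclude that KDM3B sustains SHP1 expression in both lines, most likely by keeping H3K9me2 low at its promoter, as the EMT6 data support. Inhibiting or depleting KDM3B lets the mark accumulate, transcription falls and the phosphatase brake weakens. Direct action at the promoter remains an inference that KDM3B ChIP would test, and stronger downstream signalling is the next prediction.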